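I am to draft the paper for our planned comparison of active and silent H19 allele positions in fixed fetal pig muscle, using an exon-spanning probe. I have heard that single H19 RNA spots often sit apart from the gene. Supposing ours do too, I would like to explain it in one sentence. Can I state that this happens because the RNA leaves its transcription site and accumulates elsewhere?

Only with "probably" in the sentence. I can say outright that about three quarters of single H19 spots in this tissue lie away from both loci, sometimes beyond 2 µm. Accumulation elsewhere is the leading explanation, though off-target signal or movement during preparation could also produce them. Those spots cannot locate an allele for me. Any replacement tag must be RNase-sensitive and, by RNA–DNA FISH, adjoin its locus about as often as IGF2 does. I'll write "probably reflecting accumulation after transcription" and report only RNA positions until a tag passes.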